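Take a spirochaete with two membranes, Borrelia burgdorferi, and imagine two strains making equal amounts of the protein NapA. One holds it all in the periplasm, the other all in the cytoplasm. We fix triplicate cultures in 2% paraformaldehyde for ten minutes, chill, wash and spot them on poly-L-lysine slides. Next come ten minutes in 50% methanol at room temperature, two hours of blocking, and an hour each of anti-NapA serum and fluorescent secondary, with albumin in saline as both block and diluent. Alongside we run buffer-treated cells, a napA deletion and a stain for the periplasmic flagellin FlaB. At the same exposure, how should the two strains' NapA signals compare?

Let's follow a NapA molecule in each strain. During the first ten minutes, formaldehyde enters the cell and links it to its neighbours. Could the periplasmic molecule wash away later? NapA assembles into a large, ferritin-like complex with many sites for crosslinking, and it sits in a crowded space. We would have to lose most of it to erase the signal, which is unlikely. Through chilling, washing and spotting, both molecules should stay where they were fixed.

Now the methanol arrives. Borrelia's fragile outer membrane is disrupted, exposing the periplasmic molecule. Does its cytoplasmic counterpart become exposed too? Methanol certainly reaches the inner membrane and may make it leak small solutes. But we need a path for a roughly 150 kDa antibody, and then its secondary, through peptidoglycan, the inner membrane and crosslinked protein. Half-strength methanol extracts lipid much less effectively than neat solvent, and we haven't digested the wall. A few damaged cells may admit antibody, but equal signals would require nearly free access in most cells.

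Then our molecules wait through four hours of blocking and staining. Detergent could gradually open the cytoplasm during that time, but we have only albumin and saline, so the remaining barriers should largely hold.

We should therefore see a clearly brighter signal from the periplasmic strain, with the cytoplasmic strain near the deletion background, despite their equal NapA content. FlaB should stain in both after methanol, while intact buffer-treated cells should stay dark for both proteins. FlaB only confirms that we opened the periplasm, so if we later use this method to locate an unknown protein, an antibody against a known cytoplasmic one would confirm that the inner barrier held.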